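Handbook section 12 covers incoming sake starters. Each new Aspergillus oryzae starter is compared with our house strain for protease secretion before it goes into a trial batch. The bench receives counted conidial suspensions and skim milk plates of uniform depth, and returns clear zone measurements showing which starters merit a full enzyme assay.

1. Spot about 1,000 conidia on replicate plates and grow for 3 days at 30 °C, so that enzyme accumulates.
2. Mark the colony edges, but postpone scoring. Mycelium can overrun its halo, and younger plates may show little clearing.
3. **Refrigerate the wrapped plates at 4 °C for 7 days.** Growth stops while proteolysis continues, letting halos emerge.
4. Check that edges stayed put and the house strain cleared, because this schedule is only lightly tested.
5. Record colony diameter C, clearing diameter H, and (H − C)/2 as a rough secretion score.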